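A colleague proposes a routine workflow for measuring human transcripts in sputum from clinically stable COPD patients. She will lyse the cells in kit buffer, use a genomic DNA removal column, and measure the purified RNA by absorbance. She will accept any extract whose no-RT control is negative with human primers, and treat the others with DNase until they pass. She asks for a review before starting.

Extracts like these come from a mixture of human cells and bacteria, and bacterial DNA survives the removal column to be measured as RNA. Her acceptance test would pass it unnoticed. Removing it enzymatically can take six rounds and gives higher Ct values than bead treatment, which makes sense if, as is probable, repeated digestion harms the RNA.

The main revision belongs at lysis. She should give each million cells the recommended volume of RNeasy Plus Mini buffer and vortex for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads. She should then spin for 1 minute at 12,000 × g, apply the supernatant to that kit's eliminator column, and purify the flow-through. No bacterial band then appears on endpoint PCR. The kit matters, since TRIzol, Direct-zol and TriPep need several digestions even after beads.

She also needs a no-RT test with universal bacterial primers, a blank, a spiked aliquot and polymerase checked for bacterial DNA. I would approve the plan with these changes, allowing DNase only for a persistent band with clean blanks.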